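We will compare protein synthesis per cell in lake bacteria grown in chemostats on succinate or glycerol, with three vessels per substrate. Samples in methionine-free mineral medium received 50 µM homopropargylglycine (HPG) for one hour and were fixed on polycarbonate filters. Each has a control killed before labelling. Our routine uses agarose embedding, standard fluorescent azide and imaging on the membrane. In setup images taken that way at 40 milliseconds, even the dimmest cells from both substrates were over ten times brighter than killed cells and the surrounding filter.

The routine protocol will be retained. It would be unsuitable for barely labelled cells, such as those from the deep ocean, where agarose applied before clicking and the membrane itself supply enough background to conceal weak signals. Standard azide compounds that loss by reacting less efficiently. Those samples need picolyl azide on unembedded filters and often a transfer to gelatine-coated slides.

In our setup images, the dimmest cells in both treatments already stand far above background. Neither treatment has a faint population at risk of dropping out of the comparison, so changing the chemistry or adding a transfer would bring no useful gain.

1. Wedges from every vessel and killed control will be embedded in 0.1% low-melting agarose and dried.
2. Each will be incubated for 30 minutes at room temperature, in darkness, in 300 µl of fresh copper click mixture with standard azide at the kit's recommended concentration. Both treatments will share one batch.
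3. Wedges will receive three washes in about 20 ml of ultrapure water, followed by 10 minutes of drying at 37 °C and mounting with DAPI.
4. At least 800 DAPI-stained cells per vessel will be photographed on the membrane. Exposure will be checked for saturation on the brightest sample and then held constant, since clipped pixels would shrink any difference between substrates.
5. A cell will count as positive when its HPG signal coincides with DAPI and exceeds a threshold that leaves under 2% of killed cells positive.
6. Cellular activity will be calculated as mean grey value × signal area / incubation hours, and expressed in relative units.
7. We will summarise each vessel by its median cellular activity and report the difference between substrates with a confidence interval, treating vessels as the replicates.

Positive percentages and killed-control intensities will accompany the main result as routine quality records.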